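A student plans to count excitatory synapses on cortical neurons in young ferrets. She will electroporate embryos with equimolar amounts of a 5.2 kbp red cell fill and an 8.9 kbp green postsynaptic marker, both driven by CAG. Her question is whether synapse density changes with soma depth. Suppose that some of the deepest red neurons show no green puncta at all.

**1. Should she score those neurons as lacking synapses?**

No. In mouse layer II/III, the larger of two CAG plasmids labels superficial neurons, while the smaller also labels deeper ones, despite equal molarity. That is untested in ferrets, but she should treat size as a possible confound. A neuron that fails to express the marker would look just like one without synapses.

**2. How can she tell whether this affects her ferrets before committing a costly cohort?**

She can put her original pair in one hemisphere and an equimolar, size-matched pair in the other. On each side, she divides the number of cells showing both colors by the number showing either. If size matters as it does in mice, the original pair will give the lower fraction, and she should drop it.

**3. What should she build?**

Equal lengths largely prevent the separation in mice, so they are the sensible default. She should extend the red plasmid to about 8.9 kbp with noncoding DNA outside its expression cassette, and plan the synapse counts around that pair.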